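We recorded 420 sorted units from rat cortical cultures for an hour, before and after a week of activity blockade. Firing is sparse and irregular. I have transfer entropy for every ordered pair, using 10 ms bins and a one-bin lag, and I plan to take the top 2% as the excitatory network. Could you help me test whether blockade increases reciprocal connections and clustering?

Repair the edge list before counting motifs. Transfer entropy also rewards spikes that predict silence, so even among excitatory cells, your top 2% may contain many anticorrelated, mostly unconnected pairs. A change in their share could masquerade as rewiring.

1. Settle the lag, since a wrong one can make real synapses look negative. If timing is precise and delays vary, scan with roughly 1 ms bins and use each pair's cross-correlation peak. This is untested with the corrections below, so simulate it first.
2. Count the four combinations of source state and lagged target state, with 1 meaning firing. Keep only pairs with n11·n00 − n10·n01 > 0, and report each condition's negative fraction in the tail. Where that fraction is large, this step helps most.
3. Raise the surviving scores to the power minimizing skewness. Regress them on the source's mean outgoing score times the target's mean incoming score, excluding the pair itself, and rank the residuals.
4. Choose a cutoff using simulations resembling your cultures.
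5. Compare reciprocity and clustering at matched edge density, treating edges as candidates. Avoid same-bin mutual information, which inflates both.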